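Anyone making protein in yeast might expect a promoter that is strong on ethanol to work whenever cells consume ethanol. Yet the ADH2 promoter is weak when minimal-medium cultures use up glucose first, possibly because protein synthesis is then restricted. More generally, the route by which an organism reaches a condition affects how it behaves there.

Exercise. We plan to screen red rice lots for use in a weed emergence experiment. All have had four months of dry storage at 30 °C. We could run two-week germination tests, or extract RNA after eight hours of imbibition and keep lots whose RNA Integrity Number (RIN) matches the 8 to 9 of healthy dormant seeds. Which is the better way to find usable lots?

Solution. The quicker screen assumes that healthy imbibed seeds are alike however they got there. Imbibition corresponds to growth on ethanol, and warm storage to the earlier glucose phase, which the reference material never experienced. If storage depresses the score, we would throw away good lots as deteriorated.

The yeast only prompts the question, but for red rice the answer is known. About sixteen weeks of warm afterripening brings RIN down to 6–7 in seeds that germinate fully. RNA damage probably contributes, and early imbibition does not reverse the fall. The treatment that releases dormancy thus also costs about two RIN units. Choose the germination tests, and if you record RIN as well, compare it with fully germinable seeds stored identically and extracted alongside.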